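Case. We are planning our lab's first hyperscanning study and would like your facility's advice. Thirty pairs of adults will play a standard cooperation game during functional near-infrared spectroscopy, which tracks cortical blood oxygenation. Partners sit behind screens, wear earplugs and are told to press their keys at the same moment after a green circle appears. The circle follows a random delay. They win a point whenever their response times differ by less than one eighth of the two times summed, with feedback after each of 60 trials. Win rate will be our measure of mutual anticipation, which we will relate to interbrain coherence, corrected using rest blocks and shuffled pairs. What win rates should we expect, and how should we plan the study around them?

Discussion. What would two people score if they ignored each other completely? One eighth of their summed times is a quarter of their average. Simple visual reactions typically take around 300 milliseconds, giving a window of about 75. If each person's standard deviation is 45 milliseconds, their difference has a standard deviation near 64, so equally fast, independent players win about 76% of trials. With more variability or somewhat mismatched speeds, I get nearer 60%, and with steady players nearer 90%.

That looks like successful cooperation, yet requires only that both react to the same circle, although results differ between labs on how well real pairs score this way. Screens and earplugs deal with seeing or hearing the partner, and the random delay discourages timing the cue, but neither removes this route. Would improvement across trials establish anticipation? Practice alone reduces variability, and slowing down widens the window, so I cannot rely on that either.

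Sixty trials also leave a sampling error of about six percentage points per pair. Differences between pairs could therefore be mostly noise, steadiness and similarity of natural speed.

Perhaps the coherence corrections save the interpretation. Rest, however, lacks the shared cues and movements, while shuffled pairs lose the matching of response times and, if schedules differ, cue times too. Two attentive people with similar speeds could both win more and show more similar cortical responses. Even the hoped-for correlation could survive both corrections without any mutual anticipation.

I therefore expect roughly 60 to 85% wins. The exact range rests on my assumed reaction times, but I am quite sure the rate without cooperation will be high, and I would not use raw wins as the measure.

I would add a counterbalanced block in which the same partners respond individually to the same cue schedule, with individual feedback, and score it afterward by the same rule. The measures become cooperation minus individual performance, for both wins and coherence, allowing for response speed. I would pilot this with keyboards alone, and book the thirty imaging sessions only once the game yields a dependable advantage over simply reacting.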